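How can something important be removed with no visible result? I've been reading about flatworms depleted of glia, the nervous system's support cells. Rested worms escape light almost normally, but after sustained shaking under a lamp they struggle, possibly because transmitters and waste go uncleared.

Cells lacking an adhesion protein can also look ordinary, crossing a porous membrane no faster than controls. The difference appears once cells are crowded and settled enough for the controls to form restraining junctions. In each case, the convenient assay gives the missing component no job.

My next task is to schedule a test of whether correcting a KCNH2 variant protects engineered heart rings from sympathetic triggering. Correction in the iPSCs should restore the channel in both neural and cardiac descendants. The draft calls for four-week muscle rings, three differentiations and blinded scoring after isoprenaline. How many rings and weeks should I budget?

Before counting, I notice that the challenge leaves one affected cell type out. A difference that the assay never engages won't emerge through replication. The neurons are my equivalent of the glia, and firing them is my shaking. Without that, both genotypes could beat evenly and I'd call the correction useless.

KCNH2 variants can make sympathetic neurons hyperactive. I couldn't have deduced the rest from worms: isoprenaline steadies mutant tissue, whereas activating its neurons produces irregularity despite propranolol.

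I'll budget twelve weeks, including six after fusing genotype-matched sympathetic organoids to the rings. Roughly a third may not respond, so I'll cast about thirty per group for twenty responders, and report the remainder. Each gets a baseline, 100 nM atropine and then 30 µM nicotine, with variability scored over the first 30 seconds.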